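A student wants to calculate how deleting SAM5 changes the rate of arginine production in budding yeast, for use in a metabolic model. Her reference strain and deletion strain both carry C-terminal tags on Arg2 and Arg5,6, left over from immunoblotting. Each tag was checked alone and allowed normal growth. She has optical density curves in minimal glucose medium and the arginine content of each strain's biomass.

During balanced growth without supplied arginine, net production is J = μq, where μ is the specific growth rate and q is arginine per unit biomass. Anything that alters μ therefore enters the model.

Write each measured rate as μ(g) = μ₀(g) × t(g), where μ₀ is the untagged rate in genotype g and t is the effect of both tags. The mutant-to-reference flux ratio then carries the factor t(mutant)/t(reference). Identical tags cancel only if that factor equals one.

Here it can be enormous. The individually harmless Arg2 and Arg5,6 tags can together cause arginine auxotrophy, pushing t(reference) toward zero, while losing SAM5 can lift the requirement. Known contacts cannot predict t, since cleavage of Arg5,6 should leave Arg2's kinase partner untagged. Nor is another pair automatically safe, because tagged Arg7 with tagged Arg5,6 can fail in the deletion strain.

This rests on plate growth in one background, so she should check hers. For both genotypes, she should spot washed untagged, single-tagged and double-tagged cells in tenfold dilutions on rich, minimal and minimal plus 1 mM arginine plates. If the pair creates a requirement, she should remeasure μ and q in untagged strains.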